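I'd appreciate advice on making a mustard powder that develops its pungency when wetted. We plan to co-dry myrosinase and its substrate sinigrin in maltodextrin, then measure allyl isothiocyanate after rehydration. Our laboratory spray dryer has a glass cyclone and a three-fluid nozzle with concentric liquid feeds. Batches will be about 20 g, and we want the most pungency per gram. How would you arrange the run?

Your powder is meant to react on contact with water, yet it begins as a wet droplet containing both partners. When one partner is much larger, it probably builds up in the skin, which sets early, while the smaller spreads into the liquid beneath. Burying the catalyst may thus put it just where the reaction can continue longest.

Myrosinase is far larger than sinigrin, so I suspect that feeding it inside would spend some of your pungency in the dryer. With garlic's alliinase and alliin, that choice costs over a fifth of the yield, and premature reaction matters more than enzyme damage. Your enzyme could be slower, or more easily harmed at the surface, so the result may not carry over.

Start with sinigrin in the inner channel and myrosinase in the outer. Try 3% maltodextrin and 2.5 mL/min for each feed, a 120 °C inlet and an outlet of 50 °C or less. Then run the reverse, and compare both with a matched blend of separately dried ingredients, allowing full conversion in closed vials. Add fresh myrosinase to any weak sample: recovery points to insufficient enzyme, and none points to lost substrate. Keep the arrangement that comes closest to the blend.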